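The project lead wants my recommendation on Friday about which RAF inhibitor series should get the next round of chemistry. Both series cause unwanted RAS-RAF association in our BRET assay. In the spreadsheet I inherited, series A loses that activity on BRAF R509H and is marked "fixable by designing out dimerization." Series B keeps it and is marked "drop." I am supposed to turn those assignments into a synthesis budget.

The budget rests on those two labels, and I see no evidence that series A still occupies the mutant. R509H can reduce affinity severalfold for inhibitors that favor the active conformation. If A is affected, we could spend months removing dimerization on the strength of an underdosed control. B may be mislabeled too, if it drives the mutant into dimers anyway.

My first request will be binding data for every compound behind the decision. We will run time-resolved FRET tracer competition on both purified kinase domains, with a tracer Kd determined for each, and compute Ki = IC50 / (1 + [tracer]/tracer Kd). Our most potent leads need care, since IC50 values near the protein concentration could hide a real difference. Those get repeated with less protein.

Second, I need cellular kinase-domain BRET for both proteins, spanning the doses in the spreadsheet, to see whether dimers actually disappear.

Third, I will add columns for raw amplitude and for the mutant-to-wild-type ratios of Ki, dimerization EC50 and association EC50. Weaker binders get a longer titration. I will not divide out the affinity loss, because an isolated domain cannot tell me how much of the cellular loss it explains.

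Fourth, I will relabel. A earns "dimer dependent" only with preserved binding, no dimers and no response. B earns "independent" only if it binds normally and responds without dimers. Even a cellular shift that dwarfs the affinity change needs evidence of matched occupancy in cells.

Fifth, I will check whether E586K raises association in untreated cells and whether the two cellular potencies correlate across our compounds. Positive answers would suggest that dimers contribute, without proving them essential.

On Friday I will ask to fund these measurements and keep both series. If no mutant passes both controls, the mechanism stays unresolved and we must choose on other grounds.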